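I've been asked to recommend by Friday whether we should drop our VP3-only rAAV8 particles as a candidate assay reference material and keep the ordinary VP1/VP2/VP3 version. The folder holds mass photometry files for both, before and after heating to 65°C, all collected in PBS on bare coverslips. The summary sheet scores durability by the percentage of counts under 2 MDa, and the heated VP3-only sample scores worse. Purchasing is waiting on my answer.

That score could be ranking stickiness. Heated VP1/VP2-containing capsids grip glass, suppressing the false low-mass counts that accompany unbinding, while VP3-only capsids keep leaving. Neither blanks nor unheated controls can correct that.

I'll recover the negative masses and compute unbinding/(binding + unbinding) in mirrored capsid windows for all four conditions. If both low-mass spreads follow it, I can't reject VP3-only on this score. My recommendation will rest on sedimentation velocity for fragments and nuclease for genome-sized peaks. Extra empties won't prove ejection either, without empty-free starting material or an internal standard.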